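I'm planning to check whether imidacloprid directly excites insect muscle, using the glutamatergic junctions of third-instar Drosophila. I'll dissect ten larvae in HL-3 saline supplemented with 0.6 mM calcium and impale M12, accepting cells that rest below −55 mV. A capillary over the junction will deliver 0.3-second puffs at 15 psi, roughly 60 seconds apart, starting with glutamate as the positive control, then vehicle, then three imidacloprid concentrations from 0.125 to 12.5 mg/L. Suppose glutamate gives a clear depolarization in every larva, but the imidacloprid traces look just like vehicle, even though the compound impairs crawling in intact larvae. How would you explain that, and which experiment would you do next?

Imidacloprid acts on nicotinic acetylcholine receptors, which in Drosophila mediate fast excitation within the central nervous system, including input to motor neurons. Larval body-wall muscle is instead excited through glutamate receptors, so impaired crawling requires no muscle response.

Because glutamate comes first and imidacloprid last, a fading preparation could produce a false negative. However, glutamate receptors recover from desensitization far faster than the 60-second interval, and the series takes only minutes in a preparation that ordinarily lasts much longer in HL-3. Rundown would have to erase the response in all ten larvae, which is implausible if resting potentials hold. A closing glutamate puff would confirm this cheaply.

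Insufficient exposure is also unlikely. The range is roughly 0.5 to 50 µM, the muscle is exposed, and even tenfold dilution of the strongest puff leaves a concentration that should activate sensitive insect nicotinic receptors. Brief puffs do not, however, test slow effects or changes in evoked release.

The likeliest explanation is therefore that imidacloprid does not directly excite this muscle at these concentrations and impairs crawling by disrupting central cholinergic circuits. The next experiment is to keep the brain and ventral nerve cord attached, bath-apply imidacloprid or vehicle, and record motor output from a segmental nerve or M12, comparing this with preparations whose nerves are cut. Increased or disorganized firing, possibly followed by silence, should appear only with the cord connected. Attenuation by mecamylamine or in a resistant Dα1 or Dβ2 mutant would tie it to nicotinic receptors.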